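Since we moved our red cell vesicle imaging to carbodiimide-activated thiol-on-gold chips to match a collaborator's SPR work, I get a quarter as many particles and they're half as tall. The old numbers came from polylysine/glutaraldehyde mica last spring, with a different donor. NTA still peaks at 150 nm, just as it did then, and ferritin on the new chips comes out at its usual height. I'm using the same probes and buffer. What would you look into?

I'd suspect the chips first, since NTA and ferritin argue against smaller vesicles or faulty calibration. Run one preparation on both surfaces the same day, then check these in order:

1. Vesicles may be spreading or bursting, leaving wider domes or 5 nm patches. Direct amide anchoring and any methyl thiol probably pull membranes flat, while rigid ferritin resists. Ask what's in the monolayer, and try diluting the carboxyl thiol with hydroxyl thiol.
2. Carboxyl surfaces repel these negative vesicles, whereas polylysine attracts them. Use fresh EDC/NHS, load immediately in amine-free buffer, and incubate longer. Free protein also competes, so consider size-exclusion cleanup.
3. Glutaraldehyde may have stiffened the old vesicles. Try fixing a loaded chip with 0.5% for 15 minutes. Also lower the force towards 100 pN, since ferritin won't reveal tip compression.

If the mica also gives low numbers, investigate the donor and storage. If only gold disappoints, return to mica for sizing, since no volume correction recovers burst or uncaptured vesicles. If you need gold, try anti-CD235a capture, which also suits SPR.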